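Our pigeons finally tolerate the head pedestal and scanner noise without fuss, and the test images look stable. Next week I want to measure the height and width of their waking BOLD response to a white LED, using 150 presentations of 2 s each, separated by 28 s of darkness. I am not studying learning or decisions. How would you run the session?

The natural first choice is passive viewing, but calm pigeons shut their eyes and sleep, which probably flattens the average. Instead, get approval to take away their water overnight, then present roughly 0.2 ml at the beak for 1 s during each flash, with nothing demanded in return. Let them drink freely afterward. A firmly held skull scarcely moves while the jaw works. Handle reward effects by recording the jaw and analyzing the entopallium, the primary visual target. Your curve will reflect both light and water, and if sipping ceases, check whether the bird is asleep or full.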